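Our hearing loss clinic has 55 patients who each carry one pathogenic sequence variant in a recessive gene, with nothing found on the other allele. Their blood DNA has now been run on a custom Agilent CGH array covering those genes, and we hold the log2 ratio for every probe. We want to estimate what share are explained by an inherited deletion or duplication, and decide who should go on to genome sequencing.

Both answers depend on retaining variants as small as one exon, so derive the calling rule from the signal.

A probe compares the patient's copy number with two reference copies. One copy gives log2(1/2) = −1, and three give log2(3/2) ≈ +0.58, whatever the variant's length. Labelling and hybridization biases, by contrast, tend to shift long runs of probes slightly.

Averaging n probes reduces random noise σ by √n, so ADM-2 scores an interval at roughly |mean| × √n / σ. Suppose σ is 0.2. An ideal two-probe deletion scores about 7, while a bias of 0.35 over 36 probes scores 10.5. Any threshold that removes this artifact also removes the deletion. Moving from 6 to 8 can cost about half the true calls, understating the share and sending patients for needless sequencing.

What separates the two is the height of individual probes, which leads to this procedure.

1. Limit σ by aiming for a derivative log ratio spread of at most 0.2. Repeat arrays at 0.3 or above.
2. Call at threshold 6, with centralization and GC correction but without Fuzzy Zero.
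3. Retain intervals with n ≥ 2 and |mean| > 0.3.
4. Count probes at or beyond +0.5 for gains or −0.8 for losses. Require at least n/3, and two when n is three.
5. Have two readers inspect all profiles, particularly each patient's suspect gene even if uncalled. Rate candidates likely, possible or unlikely against adjacent probes and noise.
6. Confirm by qPCR, and establish that the variant is damaging and on the other allele before counting the patient as explained.

The cutoffs are only lightly validated, so first tally the confirmed and refuted calls they retain, including known single-exon variants, and ease them if true ratios are compressed. Replicate some samples to gauge misses, and present the share as a minimum. The derivation assumes every cell carries the change, so it excludes mosaics and tumours.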